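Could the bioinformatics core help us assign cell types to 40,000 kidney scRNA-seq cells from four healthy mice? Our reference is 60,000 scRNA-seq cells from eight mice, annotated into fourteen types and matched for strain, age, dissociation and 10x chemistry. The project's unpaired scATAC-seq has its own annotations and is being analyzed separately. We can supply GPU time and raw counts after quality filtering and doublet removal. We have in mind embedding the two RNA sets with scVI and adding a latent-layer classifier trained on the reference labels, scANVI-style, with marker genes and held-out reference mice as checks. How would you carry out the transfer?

Label transfer assumes that a cell type looks much the same in the reference and the query. In kidney, dissociation strongly affects which cells survive and which stress genes they express, while chemistry affects which transcripts are detected. Both are matched here, along with strain and age. The scATAC-seq would be a different matter, since accessibility cannot simply be treated as RNA counts, but it is being analyzed separately and never enters this model. Both inputs are raw RNA counts, which is what scVI expects.

The mice are still individuals, and cells from one animal share features that would flatter a random train and test split. Holding out whole reference mice addresses that. Sex isn't listed, and it does affect proximal tubule expression, but at a resolution of fourteen types I would expect it mainly to shift cells within a type while leaving their defining markers intact.

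The types themselves won't be equally easy. Proximal tubule cells are likely to be abundant, podocytes scarce, and neighboring distal segments partly continuous. Reading the planned held-out results type by type will show where boundaries are weak. A classifier can also force an unfamiliar population into a known label, but four healthy mice are unlikely to contain a substantial population missing from eight matched ones. The planned marker review tests the labels in the query itself, which held-out reference accuracy cannot do.

I would therefore carry out the transfer as you propose. Combine the RNA sets on shared genes, select a few thousand highly variable ones, and train scVI on their raw counts with library as the batch. Initialize scANVI from that model, with the fourteen reference labels and the query marked as unlabeled. Score the held-out mice with their labels hidden, then fit with all eight labeled and assign the 40,000 cells, reviewing markers as planned. Your design needs no additions, so send over the counts and reference annotations.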